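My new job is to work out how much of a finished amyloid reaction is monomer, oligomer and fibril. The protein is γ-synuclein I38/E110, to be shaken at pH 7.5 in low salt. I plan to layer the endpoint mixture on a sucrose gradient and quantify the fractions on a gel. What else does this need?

It needs a pelleting step first. This variant's oligomers join fibrils in the 50% sucrose layer, so my plan would inflate the fibril share. In plain buffer, however, they stay suspended after 30 minutes at 100,000g, when roughly a third of the protein remains unpelleted.

I'll do that spin and quantify the pellet as fibrils plus other large aggregates. The supernatant goes immediately onto 10–50% sucrose for 4 hours at 113,000g to separate monomer from oligomers. Short fibril pieces might come along, so I'll inspect its bottom fraction by electron microscopy before calling it oligomer.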